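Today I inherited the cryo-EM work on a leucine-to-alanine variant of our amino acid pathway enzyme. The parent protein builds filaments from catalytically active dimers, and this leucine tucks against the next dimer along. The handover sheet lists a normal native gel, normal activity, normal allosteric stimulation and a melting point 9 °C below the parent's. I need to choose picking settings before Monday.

Gels and activity assays can look entirely normal for a variant that freezes almost wholly as separate dimers. Our dimers work alone, and oligomer bands do not guarantee filaments in ice. I should give more weight to the leucine's location and the early melting, because tracing could miss nearly everything. I will blob-pick dimers, box them at 1.5–2 times their length, pick pairs separately and omit helical symmetry. The precedent is slim, so I will freeze the parent identically and trace the variant only if I see filaments.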